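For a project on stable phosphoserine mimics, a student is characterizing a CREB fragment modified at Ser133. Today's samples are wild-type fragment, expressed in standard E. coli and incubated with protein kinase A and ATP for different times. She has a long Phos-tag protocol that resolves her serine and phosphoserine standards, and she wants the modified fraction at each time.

1. When would a long run be a poor choice?

It is risky when protein contains the CH2 analog of phosphoserine, which can migrate far above both standards and turn diffuse before they separate.

2. Does that concern apply today?

It does not. The kinase transfers ordinary phosphate from ATP onto wild-type protein, so these samples contain no phosphonate.

3. How should she proceed?

She should keep her established long run, identify the shifted band using the phosphoserine standard, and calculate upper / (upper + lower) for each time point.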